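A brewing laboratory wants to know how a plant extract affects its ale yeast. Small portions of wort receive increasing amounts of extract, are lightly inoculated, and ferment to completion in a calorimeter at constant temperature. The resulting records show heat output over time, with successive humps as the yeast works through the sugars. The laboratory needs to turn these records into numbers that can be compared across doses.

Suppose that, within a phase, each unit of growth consumes fixed nutrient and releases fixed heat. Cumulative heat H then represents biomass, and H0 − H represents remaining nutrient, with H0 marking exhaustion.

Heat flow is biomass times specific growth rate. If that rate saturates with nutrient, with maximum r0 and half-saturation constant Hf, then

P = r0·H·(H0 − H)/(H0 − H + Hf).

At small H, the slope is r0·H0/(H0 + Hf). Raising r0 and Hf together can therefore leave early growth unchanged, and later phases do not enter this slope at all. So plot P against H and fit each hump separately, keeping H cumulative and omitting transitions and tails.

Now set remaining nutrient equal to the control's Hf. The treated yeast's saturation becomes x = Hf,control/(Hf,control + Hf,dose), and its rate relative to the control's maximum becomes y = x·r0,dose/r0,control. Report both for each phase against the control's (0.5, 0.5).

Smaller x means lower apparent affinity, without establishing a mechanism. Check the assumptions for yeast by looking for residual scatter below about 1.5% of peak power.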